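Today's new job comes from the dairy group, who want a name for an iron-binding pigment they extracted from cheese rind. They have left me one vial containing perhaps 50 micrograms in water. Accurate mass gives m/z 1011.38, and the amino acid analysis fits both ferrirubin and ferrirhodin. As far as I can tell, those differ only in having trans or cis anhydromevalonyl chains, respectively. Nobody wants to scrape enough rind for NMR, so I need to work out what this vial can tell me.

The iron has to come out before I fragment anything. The two complexes give similar product spectra, whereas the free ligands take different pathways, which should spare me a chemical degradation.

I will start with a fifth of the vial, since the conditions were developed for milligrams. It gets excess 8-hydroxyquinoline for 30 minutes at 60 °C, followed by five chloroform extractions. I keep the aqueous phase and clean it up on C18.

Next I will infuse it in positive electrospray and look for a drop of 52.91 Da, to 958.47. That is the [M+H]⁺ ion I want, and I will leave any metal adducts alone. I will begin at 35% normalized collision energy in the trap and move up and down to see whether the pattern holds.

For ferrirubin, I expect a crowded spectrum with a major peak at 828.399. That comes from losing a hydroxyornithine residue (130.074 Da) from within the molecule while all three acyl groups stay. Loss of acylhydroxyornithine should give 716.35, with weaker peaks at 759.39 and 629.31 where serine leaves with an acyl group or with acylhydroxyornithine. For ferrirhodin, I expect a bare ladder at 846.42, 734.37 and 622.32, as the acyl groups depart at 112.052 Da apiece.

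I could fool myself at 828, because the cis ligand gives a little 828.410 by shedding acyl plus water (130.063 Da). I will ask for about 100,000 resolving power and subtract fragment from precursor, which forgives some calibration error. With only unit resolution, I would have to rely on the peak's strength and its companions.

Should the retained acyl groups make anyone suspect esters, survival for an hour at pH 12 would argue against them. I will report an MS/MS assignment, noting that the rule has few examples behind it and is untested on mixed cis/trans molecules. Anything intermediate needs authentic standards.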